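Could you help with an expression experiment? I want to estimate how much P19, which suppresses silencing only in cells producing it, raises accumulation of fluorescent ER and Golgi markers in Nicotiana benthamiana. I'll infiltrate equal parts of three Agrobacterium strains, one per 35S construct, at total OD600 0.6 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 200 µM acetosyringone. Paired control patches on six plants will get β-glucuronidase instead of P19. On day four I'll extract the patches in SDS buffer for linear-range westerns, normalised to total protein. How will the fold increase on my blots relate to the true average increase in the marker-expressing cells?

Mixing separate strains relies on the same cells receiving several T-DNAs. If a fraction f of marker-expressing cells also receives P19 and responds F-fold, the blot reports about 1 + f(F − 1), assuming similar baseline expression. Poor overlap would therefore dilute the effect.

However, N. benthamiana leaf is the material in which this method works especially well. Each strain is at OD600 0.2, enough to transform most accessible cells, and individual cells readily accept multiple T-DNAs. With a rough overlap of 85 to 95%, a fivefold effect would read as 4.4 to 4.8. Halving it would require overlap below 40%, which is unlikely in well-infiltrated patches.

Whole-patch extraction also includes cells expressing no marker. Their protein dilutes both samples similarly and cancels in the ratio, while the β-glucuronidase strain keeps bacterial load and marker dose matched. SDS should recover both membrane compartments comparably between treatments.

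The fold increase on the blots should therefore closely approximate the true average increase in marker-expressing cells at day four, and only slightly understate the increase in those that also make P19. Calculate it separately for each marker from the paired patches, with no correction for co-delivery.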